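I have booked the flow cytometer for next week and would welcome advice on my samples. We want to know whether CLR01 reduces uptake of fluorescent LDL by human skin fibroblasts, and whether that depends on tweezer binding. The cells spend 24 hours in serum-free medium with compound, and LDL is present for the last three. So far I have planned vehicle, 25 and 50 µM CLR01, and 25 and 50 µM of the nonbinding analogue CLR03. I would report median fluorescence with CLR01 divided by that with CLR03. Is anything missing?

You need to know how much CLR03 your cells can stand. Although it lacks the binding arms, it can be the more toxic compound. Expect fibroblasts without serum to cope with 50 µM CLR01, but possibly to lose viability over 24 hours when CLR03 exceeds 16.7 µM. Reading cells individually does not solve this, because stressed survivors can pass your live gate and still take up LDL abnormally. If they take up less, your ratio will understate the inhibition.

1. Run a pilot with both compounds at 5, 15, 20, 25, 35 and 50 µM, keeping your density, medium and exposure unchanged. Measure MTT and count nuclei, since metabolism can change without cell loss. The evidence for the threshold is limited, so 25 µM is doubtful but not proven harmful.

2. Choose a pass mark in advance, such as 90% of vehicle on both measures, and give each compound its own maximum. If there is no time for a pilot, go no higher than 16.7 µM CLR03.

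3. Add matched samples at doses that both compounds pass, probably 5 and 15 µM. These are your test of binding.

4. Keep 25 and 50 µM CLR01, but divide their medians by the vehicle median and check viability in sister wells. A 15 µM CLR03 sample cannot serve as their matched control. If only these doses reduce uptake, say that you have not tested whether the effect needs the cavity.

5. On the day, verify that CLR03 samples resemble vehicle in fluorescence and in cell yield, using counting beads. If both are down, suspect toxicity and repeat with less.

Avoid adding serum as a remedy, since it can suppress CLR01 activity and brings competing lipoproteins. Redo the pilot whenever the cells, medium, timing or compound batch changes. Should CLR03 pass all the way to 50 µM, your original pairing is fine.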